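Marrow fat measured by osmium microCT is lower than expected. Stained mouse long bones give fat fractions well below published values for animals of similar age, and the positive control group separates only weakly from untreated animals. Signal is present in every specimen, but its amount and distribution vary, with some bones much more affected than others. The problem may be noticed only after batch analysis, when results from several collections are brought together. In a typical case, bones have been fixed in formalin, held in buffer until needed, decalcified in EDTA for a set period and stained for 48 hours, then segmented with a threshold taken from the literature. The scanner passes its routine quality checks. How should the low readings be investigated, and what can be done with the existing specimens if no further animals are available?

The likeliest cause is incomplete decalcification limiting osmium penetration, since a set time in EDTA does not suit every bone. Start with the greyscale slices, using the normally fat-filled adult distal tibia as a control for staining only, and sort results by collection and storage time.

- Staining near openings with an empty core suggests poor penetration. Look for residual cortical mineral, return a few bones to 14% EDTA at pH 7.4 until it clears, then restain for 48 hours in fresh 1% osmium tetroxide with 2.5% potassium dichromate in a fume hood. Cutting the shaft improves access. If signal rises, treat every bone alike.
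- Visible droplets missed by the mask indicate an unsuitable threshold. Published values transfer poorly between scanners, so set one from your own controls and reanalyse.
- Weak staining that tracks storage time and resists restaining suggests lipid loss or oxidation, which is irreversible.
- A split proximal tibial cortex with missing marrow indicates rupture, possibly from very long storage or air transport. Distal staining can look normal, so inspect the faint wall in cross-sections before cutting anything. Neither restaining nor histology recovers escaped marrow, so base proximal and total fat on intact bones, or report lower bounds if a group has none.

If restaining fails, section unruptured specimens or the opposite bones and measure adipocyte area, since cell outlines usually survive lipid loss. This also reveals whether fat really is low, as strain, sex or a weak positive control could explain. Compare groups within collections, and exclude technical failures blind to treatment.

For future batches, keep storage short and consistent, and confirm decalcification by X-ray before staining.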